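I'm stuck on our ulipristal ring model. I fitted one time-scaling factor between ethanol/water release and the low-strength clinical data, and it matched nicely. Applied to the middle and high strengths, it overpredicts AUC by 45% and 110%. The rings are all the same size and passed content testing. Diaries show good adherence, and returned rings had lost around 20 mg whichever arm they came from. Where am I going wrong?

Your scaling factor assumes that the same step controls release in both settings, and it probably doesn't. Ethanol/water provides a sink, so release rises with loading. Losing about 20 mg in every arm suggests that the small volume of vaginal fluid saturates, so drug leaves the ring only as fast as it is removed from the fluid. Fitting one strength would hide that, and one shared factor cannot reproduce it.

I'd take these steps:

- Compare observed AUC per milligram lost across arms. Similar values place the error in your release input, so leave clearance alone.
- Fit a separate factor for each strength, slowing its ethanol/water curve to match that arm's mean loss at removal. Relate the factors to loading, and only interpolate.
- For a simpler model, refit all arms with one shared, constant release rate, starting at 20 mg divided by days worn. Let matrix diffusion take over only when depletion makes it slower.
- Check either model by fitting the outer strengths and predicting the middle one, aiming for AUC and Cmax errors within 10%.
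- Test all strengths in simulated vaginal fluid at pH 4.2 to 4.5 and 37 °C, using small volumes changed daily. Control pH closely because ulipristal solubility depends on it. Converging profiles would support the cap.

If AUC per milligram differs, check extraction recovery from returned rings, then examine absorption and clearance.

Keep ethanol/water for batch control. If you need more exposure, increase surface area or drug solubilisation, since extra loading will mostly extend ring life.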